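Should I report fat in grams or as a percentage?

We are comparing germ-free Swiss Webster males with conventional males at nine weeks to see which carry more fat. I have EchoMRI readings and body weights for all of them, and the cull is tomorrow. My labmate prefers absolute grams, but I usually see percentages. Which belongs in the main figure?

Even absolute grams are unreliable here. EchoMRI can mistake the enlarged germ-free caecum for fat, accounting for anywhere from a sliver to perhaps half of a mouse's reading. Correcting body weight cannot remove that error, and rescanning after caecum removal can raise conventional readings.

Put dissected depot weights in your main figure. Tomorrow, remove each caecum yourself so it cannot reveal the group, then have a blinded colleague dissect and weigh the interscapular brown, inguinal and visceral fat along consistent boundaries. Compare each depot in grams.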